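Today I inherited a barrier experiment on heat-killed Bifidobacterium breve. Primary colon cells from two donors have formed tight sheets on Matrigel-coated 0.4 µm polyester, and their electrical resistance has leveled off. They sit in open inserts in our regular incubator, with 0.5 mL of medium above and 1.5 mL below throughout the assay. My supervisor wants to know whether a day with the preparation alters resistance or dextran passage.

Colon cells, a gut anaerobe and this membrane make me pause over the support. The known trouble comes when the apical surface is drained and held under anaerobic gas, especially with live bacteria. Sheets that seemed sound can then fall apart, and the remedy is an anchored, dried collagen film on 8 µm polyester, coated with Matrigel.

Here there is half a milliliter of medium over the cells the whole time, open to incubator air. That makes it ordinary submerged culture, for which our inserts are well suited. Killed bacteria also give me no reason to remove oxygen. I can start with the plates as they are.

I will record baseline resistance, add the preparation or vehicle apically, and read again at 24 hours at the same temperature. For each reading I will subtract a coated blank and multiply by membrane area. Then I will add fluorescent dextran above and sample below at fixed times. Each donor gets replicate wells of both treatments, and I will compare them within that donor.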